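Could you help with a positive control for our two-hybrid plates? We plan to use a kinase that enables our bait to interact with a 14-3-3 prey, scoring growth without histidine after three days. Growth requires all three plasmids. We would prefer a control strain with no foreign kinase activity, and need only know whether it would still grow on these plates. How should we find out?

Make a kinase-dead mutant and consider what its growth would mean. A result that can arise in two ways may persist when one is removed. Since 14-3-3 proteins bind many kinases, a dead kinase can probably bridge bait and prey, concealing phosphorylation by the active form. Anyone seeking bait kinases would have to leave such a hit undetermined until they had compared both forms in mammalian phosphorylation and binding assays.

You, however, are asking only whether growth survives without catalysis, and a bridged colony serves that purpose perfectly well. Plate the active and dead versions beside empty-prey controls, score them at three days, and adopt the dead version if it gives reproducible, prey-dependent growth.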